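Can a larger sample recover what your selection leaves out? Think of microglia, the brain's immune cells, developing without the actin regulator Arp2/3. For unexplained reasons, a subset loses much of the surface marker used to collect them. Sort a million by that marker, and you still risk missing the most abnormal.

Or take neutrophils, which release an identifying enzyme during isolation. An analyser relying on that enzyme calls some of them monocytes, however many tubes you run. In each case, the alteration interferes with recognition.

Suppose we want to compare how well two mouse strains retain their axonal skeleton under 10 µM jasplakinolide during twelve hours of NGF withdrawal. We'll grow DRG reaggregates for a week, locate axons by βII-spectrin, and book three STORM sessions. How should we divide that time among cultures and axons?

Before allocating anything, notice that the outcome controls entry into the sample. Replication then makes a biased estimate more precise. Spectrin is our sorting marker, and stretches without it go uncounted. Two strains could look equally protected even if one lost far more.

And there is loss to measure. This dose preserves order in most regions but removes spectrin from some, by a mechanism nobody knows. Withdrawal itself disturbs order while sparing coverage.

So budget for two outcomes, using several independent cultures per strain, each with drug and vehicle, with and without NGF. Select by βIII-tubulin, about 3 mm or more from the cell bodies, since proximal axons appear poorly periodic even in health. Measure spectrin-covered length in widefield, reserve STORM for periodicity, and use the first session's variation in both to set your final numbers.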